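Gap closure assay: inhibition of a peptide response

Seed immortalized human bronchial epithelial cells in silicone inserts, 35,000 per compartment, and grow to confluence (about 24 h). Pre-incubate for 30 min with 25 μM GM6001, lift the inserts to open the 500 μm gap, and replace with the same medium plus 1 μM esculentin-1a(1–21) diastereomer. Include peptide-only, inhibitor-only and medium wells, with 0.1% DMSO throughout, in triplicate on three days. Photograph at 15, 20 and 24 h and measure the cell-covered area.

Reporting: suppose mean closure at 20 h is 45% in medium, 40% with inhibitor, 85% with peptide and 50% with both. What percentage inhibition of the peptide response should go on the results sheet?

Cells enter the gap even without peptide, so the peptide response is the extra closure above the matching control. GM6001 inhibits metalloproteinases and may also affect basal closure, which makes the inhibitor-only wells the correct baseline for the combined treatment.

Cell death would also slow closure, but the inhibitor-only wells receive the same dose for the same time and reach 40%, against 45% in medium. Toxicity severe enough to remove most of the peptide response should have reduced that figure much further. Even if the whole baseline drop were toxic, the same proportional loss would lower 85% only to about 76%, well above the observed 50%.

The response without inhibitor is 85 − 45 = 40 percentage points, and with inhibitor it is 50 − 40 = 10 points. Inhibition is therefore 100 × (1 − 10/40) = 75%. Repeat the calculation for each day's means to obtain the spread across the three experiments.

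Enter **75% inhibition of peptide-stimulated closure at 20 h**.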